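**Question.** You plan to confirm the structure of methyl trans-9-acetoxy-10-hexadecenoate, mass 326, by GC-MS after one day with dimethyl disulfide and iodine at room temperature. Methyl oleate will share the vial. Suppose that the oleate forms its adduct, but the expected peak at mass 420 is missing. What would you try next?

**Model answer.** Stale reagents are excluded by the oleate's reaction.

The analyte, though, has a replaceable group adjoining the intended reaction site. Conditions chosen for one change can then cause another, so pushing harder accumulates different products. Likewise, prolonged heating to join amino esters through a sulfamide can scramble their stereocentres, probably because the base also removes protons there. Here the susceptible group is the allylic acetate, and chasing 420 would mean overlooking the informative products.

Allylic acetates barely react in one day. Allow four, but search for two isomeric mono(methylthio) alkenes at 314, together roughly 60%, with fragments at m/z 157 and 243. Tris(methylthio) products at 408 remain minor. Hydrogenate a separate portion to find which end of the allylic unit bears oxygen.

Alternatively, treat the free alcohol for one day, which gives mainly the normal adduct. Avoid subsequent acid hydrolysis, which destroys it and leaves mostly thioethers.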